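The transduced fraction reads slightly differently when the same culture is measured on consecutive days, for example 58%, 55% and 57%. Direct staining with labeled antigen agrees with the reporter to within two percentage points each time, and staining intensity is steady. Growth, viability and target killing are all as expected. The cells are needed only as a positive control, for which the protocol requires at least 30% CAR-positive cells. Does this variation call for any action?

No action is needed. Readings of 58%, 55% and 57% are within ordinary day-to-day variation from sampling, staining and gate placement, and they show no downward trend. Antigen staining confirms that the CAR is on the surface, killing confirms that it works, and you have nearly twice the required 30%.

Record the culture as about 57% CAR-positive and use it as planned. You can drop the daily measurements and just check on the day of the assay, using that value if you set effector-to-target ratios by CAR-positive cells. If you have cells to spare, freeze a few aliquots now so that later experiments can share the same positive control.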